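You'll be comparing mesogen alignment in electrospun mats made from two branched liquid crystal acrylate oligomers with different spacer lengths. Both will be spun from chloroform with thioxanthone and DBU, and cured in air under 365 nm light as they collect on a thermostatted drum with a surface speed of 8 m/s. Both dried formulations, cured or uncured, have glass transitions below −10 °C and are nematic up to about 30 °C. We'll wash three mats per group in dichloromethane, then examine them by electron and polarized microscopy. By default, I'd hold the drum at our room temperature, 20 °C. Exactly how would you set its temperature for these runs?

I need the mesogens to be ordered when crosslinking fixes them, and I need the drum to treat both oligomers equivalently. At 20 °C, both are more than 30 degrees above their glass transitions and about 10 degrees below clearing, so both are mobile nematics.

Spacer length often shifts the clearing point, which could leave one material much closer to isotropic at a shared temperature. Here both clear near 30 °C, so they sit at essentially the same reduced temperature, about 0.97. Curing could also move the phase boundaries during collection, but the stated range holds before and after cure. Neither should vitrify or clear as it reacts.

Could the fibres be at a different temperature from the drum? The lamp and the reaction supply heat, but thin fibres on a thermostatted surface moving through air at 8 m/s shed it quickly, making a ten-degree rise unlikely. Evaporative cooling should be similarly brief. Residual chloroform would depress the clearing point, although such a volatile solvent should largely leave in flight, with the remainder escaping readily from fine, rubbery fibres.

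The two oligomers might relax or cure at different rates, particularly in air, and the dichloromethane wash could disturb a poorly crosslinked mat. However, they share the same initiator system and curing conditions, gross cure failure would show as fused or lost fibres in the electron micrographs, and nothing here points to a temperature that would equalize their kinetics. Cooling would slow relaxation, but would also slow drying and cure and eventually invite condensation. Warming would simply use up my nematic margin.

I see little risk that the default temperature distorts the comparison, so I'll hold the drum at 20 °C for both formulations throughout collection and curing.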